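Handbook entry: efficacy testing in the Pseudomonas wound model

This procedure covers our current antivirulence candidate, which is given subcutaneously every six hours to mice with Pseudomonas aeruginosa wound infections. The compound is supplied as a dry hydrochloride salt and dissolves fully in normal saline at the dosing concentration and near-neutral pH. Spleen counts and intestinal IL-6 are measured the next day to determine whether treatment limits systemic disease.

Most people would simply compare drug with diluent, and here that is correct. Masking arises when solvents such as DMSO or PEG400 suppress bacteria and inflammation themselves. This compound needs only saline.

1. Dissolve it in saline and sterile-filter, since a solubilizer would add nothing useful.
2. Randomize infected mice to drug or equal-volume saline on the same schedule, so fluids and handling match.
3. Measure outcomes blind to prevent bias.
4. Compare log counts and IL-6 directly. No separate vehicle pilot is needed, because the vehicle is already the saline control.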